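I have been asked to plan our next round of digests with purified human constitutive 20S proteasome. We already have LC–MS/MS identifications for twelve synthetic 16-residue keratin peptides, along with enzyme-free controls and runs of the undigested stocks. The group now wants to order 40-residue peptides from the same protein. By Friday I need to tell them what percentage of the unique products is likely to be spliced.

My instinct is to count fragment pairings and predict a rise, but I should expect a fall. Products keeping an original substrate end are about half spliced, against roughly 13% of internal products, probably because end fragments need only one cut and are plentiful. Extra length adds only interior, so our 16-mers will overstate the answer.

First I'll remove products seen in the controls. Digested synthesis impurities can look spliced and escape those controls, so I'll also search the stocks for faulty precursors, especially deletions, and exclude products sharing their junctions. Key products need confirming with independently synthesized substrate.

Next I'll label a product terminal if any part includes the substrate's first or last residue, flagging ambiguous mappings. With spliced fractions T for terminal products and I for internal ones, the share is wT + (1 − w)I, where w is the terminal fraction of all unique products.

Assuming T = 0.5, I = 0.13 and w = 0.1–0.3 gives 17–24%. Those defaults rest on limited evidence, so I'll substitute our own T and I and request a 40-mer pilot to measure w.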